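Chemicals that preserve or stain soft material can also reshape it, so a measured size may partly belong to the preparation.

Isolated nerve terminals, floating in buffer, clump when fixed with formaldehyde, even briefly and in the cold. Its reversible reactions probably go on joining particles after quenching. Terminals then appear larger, and unrelated pairs can resemble synapses.

The heads of Russian sturgeon sperm also measure too large after the routine stain Diff-Quik. They swell individually, by an unknown mechanism, so only the pattern is shared. Shorter staining prevents swelling but barely shows the tails, and the solution is a different stain.

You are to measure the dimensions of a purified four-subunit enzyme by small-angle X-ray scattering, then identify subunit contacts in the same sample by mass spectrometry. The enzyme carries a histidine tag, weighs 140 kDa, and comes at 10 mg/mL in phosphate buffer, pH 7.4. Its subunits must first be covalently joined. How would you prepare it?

The particles will be free to collide during treatment. Anything that bonds parts within a particle can then bond it to its neighbours.

| Earlier case | Enzyme experiment |
|---|---|
| Suspended terminals | Dissolved tetramers |
| False synapses | Contacts between separate tetramers |
| Oversized heads | Inflated radius |
| Faint tails after brief staining | Fewer links at a low dose |

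Borrowing the 1% formaldehyde used on cells could therefore suggest a larger complex than really exists. That dose can aggregate purified proteins within ten minutes. Dropping to 0.1% largely preserves shape for about 20 minutes, at the price of severalfold fewer identified links.

Choose BS³, which at 1-10 mM leaves scattering essentially unchanged for up to an hour. Dissolve it just before use, try 1 mM for 30 minutes, and quench with 20-50 mM Tris, pH 8. From a pilot time course, take the mildest condition that links subunits on a denaturing gel without lifting low-angle scattering above the untreated enzyme's.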